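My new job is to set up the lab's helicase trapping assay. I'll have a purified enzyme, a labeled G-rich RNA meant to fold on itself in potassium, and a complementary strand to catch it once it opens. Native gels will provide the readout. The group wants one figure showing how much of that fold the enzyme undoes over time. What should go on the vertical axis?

The customary choice is duplex over duplex plus intramolecular quadruplex, but that assumes all the product came from the intramolecular fold. Any quadruplex made of several strands would feed the same product while being left out of my denominator.

I know this matters for NS3 with a short-loop model RNA in potassium. The intermolecular band wanes and duplex piles up, yet the intramolecular band stays put. A trap-only subtraction can't repair that, because the enzyme itself drives the extra disruption. I can't assume that our enzyme and sequence will act the same way, so I need measurements that would reveal it.

I'll locate the species with a duplex marker and protein-free folded RNA. I'll sample from time zero, with and without helicase, and divide each band by the full lane total, slow material and all. If duplex repeatedly gains more than the intramolecular band loses, something else is feeding it.

My vertical axis will be fraction of total RNA, with a curve for each species. I'll read unfolding from the intramolecular curve's drop relative to its control.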